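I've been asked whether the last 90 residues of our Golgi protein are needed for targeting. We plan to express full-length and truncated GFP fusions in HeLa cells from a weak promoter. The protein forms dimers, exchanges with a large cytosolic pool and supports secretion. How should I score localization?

I'm really comparing two populations, one anchored and one free. Chemical preservation needn't keep a specimen's parts equally, because material can move or escape during processing. Resin embedding can erase collagen's X-ray peaks from muscle, for unknown reasons, while the fragile filaments still give theirs.

If I fix and permeabilize, I'll probably wash out free protein. A trace left on the Golgi could then look like normal targeting, and I'd wrongly call the tail dispensable. Another mutant looking dispersed wouldn't exclude that. Processing can also erase real targeting, and labs' results are mixed, so I must compare each construct before and after it.

The verdict should come from living cells. I'll use cells depleted of the native protein so it can't carry the truncation to the Golgi in mixed dimers, match expression near normal endogenous levels, label the Golgi with BODIPY TR ceramide, and take unsaturated confocal images at 37°C. After subtracting background, I'll divide the GFP inside a marker-defined Golgi mask by whole-cell GFP, for 20–30 cells per construct across independent transfections, and judge the truncation against the full-length value.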